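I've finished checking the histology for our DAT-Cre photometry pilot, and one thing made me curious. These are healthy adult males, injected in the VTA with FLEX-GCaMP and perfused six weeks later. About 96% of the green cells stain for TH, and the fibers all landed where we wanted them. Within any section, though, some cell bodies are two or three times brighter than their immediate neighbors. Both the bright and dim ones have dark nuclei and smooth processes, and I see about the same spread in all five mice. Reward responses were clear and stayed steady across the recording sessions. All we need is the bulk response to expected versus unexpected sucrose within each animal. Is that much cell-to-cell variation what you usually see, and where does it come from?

Yes, a two- or threefold spread between neighbors is normal with AAV-delivered GCaMP, and nothing you describe suggests a problem.

Most of it comes from copy number. Each neuron takes up and retains a different number of viral genomes, partly by chance and partly because cells differ in how readily they are transduced. Cre just switches those copies on, so brightness mostly reflects how many there are and how strongly the cell drives the viral promoter, and says little about its DAT level. Sectioning adds some variation, because cells lie at different depths and some are only partly within the slice. Brightness in fixed tissue also isn't a readout of how active a cell was in life.

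The usual signs of harmful overexpression are filled nuclei, beaded processes and responses that deteriorate over time. You have dark nuclei and smooth processes even in the bright cells, along with stable responses, and 96% TH overlap is what you'd hope for in DAT-Cre mice.

Photometry sums light from the population, so brighter cells and those nearer the fiber contribute more. That weighting is the same on expected and unexpected sucrose trials, which leaves your within-animal comparison sound. I'd go ahead with the same virus lot, dose, coordinates and expression time.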